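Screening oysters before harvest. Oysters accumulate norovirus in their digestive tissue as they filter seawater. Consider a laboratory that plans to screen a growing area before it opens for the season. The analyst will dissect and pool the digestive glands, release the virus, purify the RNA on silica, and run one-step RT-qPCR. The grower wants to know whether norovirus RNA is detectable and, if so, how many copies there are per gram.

Low levels are easily missed, so the reaction mix deserves attention even after purification. Adding BSA and stopping there may sacrifice a larger improvement. In at least one column-cleaned water concentrate, BSA lowers norovirus Ct only slightly, but T4 gene 32 protein (gp32) lowers it by several cycles. Findings are mixed among laboratories, and oyster tissue is a different material. This makes gp32 the first additive to try, with adoption depending on a local test.

Put equal amounts of norovirus RNA into purified oyster extract and clean water. On a single plate, run three replicates of each in the routine mix, including any BSA, and three with gp32 added to 25 ng/µL. Include unspiked extract and no-template controls.

Whichever mix is chosen, every later extract needs its own RNA spike. When that spike runs more than about two cycles behind water, try diluting or repurifying before accepting a negative.

If gp32 recovers a missing signal or advances the extract's Ct beyond the spread of replicates, use it for both oysters and standards. If not, screen the harvest without it.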